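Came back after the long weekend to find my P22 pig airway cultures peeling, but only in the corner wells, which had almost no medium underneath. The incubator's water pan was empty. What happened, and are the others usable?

The corner wells almost certainly dried out. With the pan empty, the most exposed wells evaporated fastest, leaving the cells in concentrated salts and then without medium. The others are probably usable if their membranes stayed in contact with liquid.

1. Refill the pan with warm sterile water, confirm temperature and CO2, and warn anyone sharing the incubator.

2. Measure the medium left in each well before replacing it. As a rough guide, a loss of 10% is usually tolerable, while more than 20 to 25% means substantial osmotic stress.

3. Replace it completely with warm medium, because topping up leaves the excess salt behind. Discard the peeling cultures.

4. Check the rest now and after 48 to 72 hours. Keep those with a continuous sheet and, if they are at air liquid interface, no medium leaking onto the surface. Any cilia should still be beating, and TEER should return to its usual range.

Record the incident and well positions, and allow about a week before experiments. For sensitive inflammatory, ion transport or expression measurements, confirm the results with an unaffected batch. If inner wells also start peeling, restart from an earlier vial, since P22 cells may differentiate poorly anyway.

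Before the next long weekend, feed last thing, check the pan, and fill the corner and unused wells with sterile PBS.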